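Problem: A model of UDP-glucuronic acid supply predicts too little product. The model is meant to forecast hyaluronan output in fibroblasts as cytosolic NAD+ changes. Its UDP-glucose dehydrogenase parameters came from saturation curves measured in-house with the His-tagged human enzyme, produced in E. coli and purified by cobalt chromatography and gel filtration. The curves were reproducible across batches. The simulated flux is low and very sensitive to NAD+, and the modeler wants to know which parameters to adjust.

**Likely cause.** The input constants probably describe inhibited enzyme. Bacterially expressed protein carries UDP-4-keto-xylose through standard purification in every batch, so reproducibility is no reassurance. This ligand delays the reaction and can raise the apparent NAD+ Km by around an order of magnitude, with little change in Vmax. The model then treats the enzyme as starved of NAD+. Raising enzyme abundance to match the flux would preserve that false sensitivity, and the size of the bias is too uncertain for a correction factor.

**Remedy.** Replace the measurements before tuning anything.

1. Put fresh lysate on cobalt resin. Using 50 mM Na/K phosphate at pH 7.8, wash to baseline with 300 mM NaCl plus 5 mM imidazole, next with 1 M NaCl, and next with 10% glycerol.
2. **Strip the bound ligand with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2.** Glycerol would complex the borate and lower its pH. Have about 20 column volumes ready, but stop only after the 260 nm peak clears.
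3. Recover the enzyme with 300 mM imidazole in the phosphate buffer, and dialyze out the imidazole.
4. Scan a sample at about 7 mg/mL. Boil it for one minute, cool, centrifuge and rescan the supernatant. From 1 cm absorbances, calculate occupancy as (supernatant A262 / 9,820) ÷ [(original A280 − supernatant A280) / 50,600]. Prolong the stripping if this is not near zero.
5. Look for an immediate linear rise at 340 nm using 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at 25 °C and pH 7.5. As a control, five minutes with 1 µM UDP-xylose beforehand should reinstate the delay.
6. Repeat both substrate series with Hill fits. For feedback, globally fit three or more UDP-glucose curves at different UDP-xylose levels using apparent Km = Km(1 + [I]/Ki), with independent Hill coefficients. Use post-lag rates before 10% depletion.

Enter the new constants, represent UDP-xylose feedback explicitly, and rerun the NAD+ forecast before altering other reactions.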